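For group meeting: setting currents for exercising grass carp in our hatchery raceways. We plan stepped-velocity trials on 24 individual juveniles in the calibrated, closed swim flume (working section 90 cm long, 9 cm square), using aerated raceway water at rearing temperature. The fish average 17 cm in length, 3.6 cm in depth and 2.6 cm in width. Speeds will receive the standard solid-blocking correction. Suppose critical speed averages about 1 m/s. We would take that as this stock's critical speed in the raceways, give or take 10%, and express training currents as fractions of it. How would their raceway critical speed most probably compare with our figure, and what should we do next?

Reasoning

Your water and temperature match the raceways, and the flume is calibrated, so I see little room for bias there. Treating each fish as an ellipse gives a cross section of about 7.4 square centimetres in a channel of 81, or 9%, which the blocking correction should handle. With 24 fish, the mean should also be reasonably precise.

The harder step is transferring that mean. The stepped test grew out of work on salmonids, and it treats failure to hold position in a tunnel as the fish's physiological limit. That requires the tunnel to permit whatever gait the fish would otherwise use. At 1 m/s, your carp are doing nearly six body lengths per second, and as they approach fatigue I would expect them to switch from steady beating to bursting forward and gliding back. With enough room, that can carry them through further velocity steps.

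Do they have that room? The section is about five body lengths long, leaving 73 cm of travel, which allows short bursts but could cut longer ones off. A steady tail sweep of roughly a fifth of body length, or 3.4 cm, fits within 9 cm. However, burst strokes are wider, and a fish slightly off centre would have little clearance. So the confinement matters most during the final steps, which set your result. The blocking correction only accounts for water accelerating around the body and cannot recover that lost performance.

I therefore expect raceway critical speed to be higher than your figure, quite possibly by more than 10%. I am fairly confident of the direction, but much less so of the size. Your training currents would then be gentler than the stated fractions imply. Before fixing them, run the same steps and durations on individuals in a screened raceway stretch several metres long, measuring velocity where the fish actually swim, and base the fractions on that value.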